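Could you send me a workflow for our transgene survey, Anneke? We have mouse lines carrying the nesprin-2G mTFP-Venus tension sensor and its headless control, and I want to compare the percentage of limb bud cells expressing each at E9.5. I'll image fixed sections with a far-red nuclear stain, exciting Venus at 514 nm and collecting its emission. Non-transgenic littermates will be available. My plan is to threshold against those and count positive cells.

Set your positive threshold from the non-transgenic littermates and apply it unchanged to both lines, just as you propose.

This pair of constructs causes trouble when the headless FRET value is taken as zero force, because in mouse limb bud the full-length sensor has the shorter donor lifetime, opposite to the usual order. You are exciting Venus directly at 514 nm, where mTFP is essentially unexcited. Your signal reports that the protein is present and doesn't depend on energy transfer, so whatever produces the FRET difference has no bearing on the count.

1. Fix, section and stain the embryos together, taking sections at matching levels through the bud. Space them so that no nucleus is counted twice.
2. Choose laser power and gain on a bright transgenic section, keeping it below saturation. Use those settings throughout.
3. Acquire Venus and the nuclear stain sequentially. Select fields in the nuclear channel so that bright patches don't influence your choice.
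4. Segment nuclei from the far-red image, and exclude those cut by the edge of the field.
5. Draw a narrow band spanning each nuclear boundary and measure its mean Venus intensity, subtracting background in the same way for every image.
6. Measure the non-transgenic nuclei identically and set the cutoff near the top of their distribution, for example at the 99th percentile.
7. Score each transgenic cell against that cutoff. For each embryo, calculate 100 × positive nuclei / all scored nuclei, pooling its sections.
8. Plot one point per embryo, grouped by line, and calculate the difference between line means with a confidence interval, using embryos as the replicates.

Go ahead with the sensor, headless and non-transgenic sections you planned, and report the percentage of Venus-positive cells in each line.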